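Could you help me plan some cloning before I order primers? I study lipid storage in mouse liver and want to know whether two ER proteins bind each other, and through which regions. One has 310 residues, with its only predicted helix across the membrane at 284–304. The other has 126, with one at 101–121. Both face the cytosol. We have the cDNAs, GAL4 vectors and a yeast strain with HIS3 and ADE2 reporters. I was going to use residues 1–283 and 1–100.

Order primers for residues 1–310 and 1–126 as well, and treat those as your principal constructs. Your proteins have tail anchors, which may create the interface or hold the partners in position. With only your proposed fragments, you could miss the interaction entirely. An ER anchor does not necessarily prevent a selective readout from nuclear reporters.

First, verify the topology. This plan is unsuitable for multipass proteins or luminal binding domains. Retain the helix, tail and natural stop codon, removing nothing unless you find a cleavable signal peptide.

Second, put each complete protein into both vectors, with GAL4 preceding it. Do the same for 1–283 and 1–100, adding stop codons. That gives eight plasmids, with the short ones as your comparison and backup.

Third, test long with long, long with short, short with long, and short with short, then swap bait and prey. Score all eight combinations without histidine and, more stringently, without adenine.

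Fourth, run empty vectors, an unrelated tail-anchored ER protein and, if available, a close paralog. You need that anchored control to detect helices that cling nonspecifically. Blot for expression of the short fusions.

Fifth, interpret the pattern:

- If just the long pair grows, controls are blank and short fusions are expressed, the anchor region is required. Altered localization could explain this, so don't claim helix contact.
- If short with short grows, the cytosolic bodies are enough.
- If the unrelated partner also supports growth, suspect stickiness.
- If none grows, the question stays open for split-ubiquitin or liver cells.

Sixth, locate the binding region with progressive N-terminal deletions that preserve the anchor. Rerun every control, because trimming can loosen specificity.

Finally, check positives in mouse cells by co-localization and co-immunoprecipitation in both directions, comparing N-terminally tagged long and short forms. Experience is mostly limited to one plant family, so I can't give you odds of success.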